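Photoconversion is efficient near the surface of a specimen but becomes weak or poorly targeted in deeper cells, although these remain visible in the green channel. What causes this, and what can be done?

The likeliest cause is that violet conversion light is scattered and absorbed more strongly than the blue light used for imaging. Deep cells also stay visible because you can raise detector gain, whereas conversion needs a sufficient local dose. Mount the specimen with the target nearest the coverslip, reduce pigment where possible, and calibrate the dose at each depth in twofold steps. Extra power also converts and can damage overlying cells.

Next is spherical aberration from refractive index mismatch, which stretches the focus with depth. For live tissue, use a water or silicone objective and adjust its correction collar at the target depth.

The 405 and 488 nm foci may also be offset. Use a well-corrected objective and have the alignment checked with multicolour beads.

To distinguish these, convert a small spot at several depths in a spare specimen and inspect side views. Weak but centred marks suggest attenuation, increasingly elongated ones suggest aberration, and consistently displaced ones suggest an offset. Some conversion above and below the target is unavoidable with 405 nm.

If that isn't enough, primed conversion improves confinement for Dendra2 by requiring blue and red light together. On an ordinary confocal at about NA 1.3, scan quickly with 2 to 4 µW of 473 nm and 1 to 2 mW of 635 nm simultaneously. This also loses precision with depth, so stay within about 50 µm of the coverslip and check side views. Using 488 and roughly 730 nm is another option, but may need beam-separating optics. For greater depth, consider two-photon activation of PA-GFP. Otherwise, use sparse expression so that stray light has no neighbours to mark.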